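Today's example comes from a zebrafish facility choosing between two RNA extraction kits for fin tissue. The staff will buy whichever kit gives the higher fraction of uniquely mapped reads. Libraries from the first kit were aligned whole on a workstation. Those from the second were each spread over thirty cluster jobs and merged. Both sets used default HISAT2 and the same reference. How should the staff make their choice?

They should realign the second set whole before comparing anything. You might expect splitting to handicap that kit, since each job learns fewer splice junctions. But learned junctions seem mostly to give reads extra places to align. Hide those places, and an ambiguous read gets called unique. Splitting can therefore flatter a kit by a percent or two, while overall alignment rate hardly changes. That size is only a tentative guide for zebrafish. To check it, run one library both ways and look for unique reads rising as secondary alignments fall.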